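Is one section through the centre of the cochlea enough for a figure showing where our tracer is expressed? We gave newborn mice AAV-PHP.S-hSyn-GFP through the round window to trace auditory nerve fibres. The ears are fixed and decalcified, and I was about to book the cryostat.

No, because that view shows very few inner hair cells, and they may be green too. In gerbils injected as neonates, most can express this vector despite its neuronal promoter. That may not carry over to mice, so check yours. Book the vibratome and cut perpendicular to the modiolus, starting near 220 µm, to see rows of hair cells with their neurons. Stain for GFP and markers of both cell types, clear, and take confocal stacks. Your figure should give labelled and total counts for each population in every turn.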